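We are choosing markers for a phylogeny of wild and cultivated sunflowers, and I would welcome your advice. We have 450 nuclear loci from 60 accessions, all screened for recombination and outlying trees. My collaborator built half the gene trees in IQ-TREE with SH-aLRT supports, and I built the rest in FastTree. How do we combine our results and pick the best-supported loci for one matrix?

People ordinarily put both sets on a 0–1 scale and apply one cutoff, but FastTree's supports remain much higher after rescaling. Nearly all your loci could survive while equally good ones from your collaborator fail. Redo both halves with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. For each locus, sum the internal supports, divide by the number of internal branches (including those scoring zero), and divide again by 100. Start by keeping scores of at least 0.7. The offset is uncertain in sunflowers, but your old and new scores will show it.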